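When does "nothing happened" mean only "nothing yet"? Resting urinary tract tissue infected with BK virus makes APOBEC3 defence enzymes, but takes about three weeks to show them, possibly because interferon signalling starts late. A harvest within a week, as would suit dividing cells, misses the response altogether. Any schedule imported from a faster system can make a delayed event look absent.

**Worked case**

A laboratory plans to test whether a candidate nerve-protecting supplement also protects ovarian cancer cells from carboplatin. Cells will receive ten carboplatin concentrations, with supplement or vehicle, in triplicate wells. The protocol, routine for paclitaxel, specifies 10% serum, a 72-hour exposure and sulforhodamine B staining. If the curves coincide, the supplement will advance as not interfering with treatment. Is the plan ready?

The duration has been imported from another drug, and the decision hangs on a negative. Paclitaxel corresponds to the dividing cells that set the timetable, and carboplatin killing to the late enzyme response. Cells damaged by carboplatin probably linger for days, still contributing protein. If unprotected cells have not yet died, protected ones cannot stand out, and an interfering supplement could be cleared.

The plan needs a longer arm. Carboplatin curves can coincide at 72 hours despite resistance of over tenfold at 120. That evidence concerns microRNA inhibition in one line, so masking with a supplement is a suspicion to test, but neither close triplicates nor the protocol's record with paclitaxel answers it. Run 72- and 120-hour exposures together in at least three independent experiments, adding lower concentrations and seeding so that untreated wells never stop growing. Fix an extra plate at dosing to allow correction for any effect of the supplement on growth. If the curves separate late, confirm the protection by colony formation after drug washout.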